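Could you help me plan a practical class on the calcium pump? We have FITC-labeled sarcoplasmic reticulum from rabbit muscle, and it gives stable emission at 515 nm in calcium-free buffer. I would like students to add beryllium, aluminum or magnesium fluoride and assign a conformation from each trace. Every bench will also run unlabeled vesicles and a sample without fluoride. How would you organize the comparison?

Drop aluminum fluoride from the fluorescence exercise, and teach that state from structures. It can quench FITC nonspecifically, swamping real changes of several percent. Both controls would look clean, since one lacks the dye and the other lacks the complex.

Have students form true E2P with Mg²⁺ and phosphate, then compare beryllium and magnesium fluoride against it by the sign and size of 100 × (plateau − baseline)/baseline.

The quenching is known from the gastric pump, so yours needs its own test. Add each complete mixture to free dye and denatured labeled vesicles, watching pH. Any response means interference.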